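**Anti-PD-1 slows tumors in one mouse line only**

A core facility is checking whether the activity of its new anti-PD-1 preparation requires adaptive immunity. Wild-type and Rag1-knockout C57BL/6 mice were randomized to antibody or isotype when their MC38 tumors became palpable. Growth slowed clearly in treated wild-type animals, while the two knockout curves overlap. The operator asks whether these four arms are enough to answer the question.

The usual approach is to compare antibody benefit directly between hosts, and its flaw is that small MC38 tumors can respond on the strength of a few surviving T cells. That can conceal the effect of severe but partial depletion. Such experiments call for piloting several starting sizes, including 100–200 mm³, and trying chemoradiotherapy first if antibody alone never separates the hosts. Evidence for that remedy is limited and size effects vary among laboratories, so it needs local checking.

Rag1 knockouts, however, have no mature T or B cells. There is no residual pool to mask anything, and the wild-type response shows that the assay works. Go ahead with the ordinary analysis.

1. Calculate each volume as length × width²/2.
2. Fit a mixed model to log volume, accounting for repeated readings from each mouse.
3. Test host × treatment × time, and report each host's treatment effect with its confidence interval.

If the interaction confirms the loss of benefit, conclude that activity in this setting depends on adaptive immunity. Larger tumors and chemoradiotherapy are unnecessary.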